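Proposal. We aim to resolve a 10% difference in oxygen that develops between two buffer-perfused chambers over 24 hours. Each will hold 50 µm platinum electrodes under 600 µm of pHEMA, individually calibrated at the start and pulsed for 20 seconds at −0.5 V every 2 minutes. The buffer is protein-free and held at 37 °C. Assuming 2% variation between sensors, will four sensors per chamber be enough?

Review. The calculation assumes that sensors which agree at the outset still agree after being driven 720 times. Where taking a reading can leave a lasting alteration, repeated use shifts each device, and seldom by exactly the same amount. Both bias and scatter can then grow with the number of readings.

For these electrodes the shift is upward, although its chemistry remains uncertain. Expect current magnitude to gain roughly 65% by the end, with a spread between sensors nearer 15% than 2%. Both chambers would seem richer in oxygen than they are, and four sensors could easily miss your difference. Extra sensors would not remove the bias, and a shared correction would not remove the scatter.

Settle the number of pulses before the number of sensors, and do not rely on oxygen recovery time to set the pace. Hourly readings should hold the gain near 3% and the spread near your assumed 2%, making four sensors reasonable. Should you need half-hourly points, provisionally allow 5% drift. Test that choice with separate half-hourly and hourly groups, each of at least three sensors, for 24 hours at fixed oxygen and temperature. Average the last 5 seconds of each pulse, regress magnitude against time, and use the final spread on your chosen schedule in the power calculation.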